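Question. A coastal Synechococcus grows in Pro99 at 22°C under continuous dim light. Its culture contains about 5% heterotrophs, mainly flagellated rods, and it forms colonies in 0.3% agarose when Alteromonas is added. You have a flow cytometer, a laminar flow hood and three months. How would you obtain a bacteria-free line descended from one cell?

Model answer. Being outnumbered by contaminants is the obvious worry, but at 5% they are already scarce enough.

The harder requirement is that cells separated on the first day stay separated for weeks. Dilution achieves little if unwanted cells can travel afterwards, while complete isolation can kill a cell that relies on its neighbours. Here the rods can probably swim through soft agarose, so a discrete colony could be mistaken for a pure one. Liquid dilution would remove the bacterial support and yield few clones.

I would therefore put a membrane between the Synechococcus and living helpers, letting only chemicals cross. Mix 100,000 Alteromonas per mL at 35°C into 0.3% low-melting-point seawater agarose containing Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate. Once it sets, overlay a 0.2 µm filter and immediately apply 10 µL spots averaging 5, 2.5 or 1.25 cells. Dry them completely, for 30–60 minutes, so contaminants cannot swim.

After four to six weeks, pick separate colonies from the most dilute spots. Counts close to the input support single-cell origin. Keep clones that leave marine broth clear for three days and show no SYBR-stained cells lacking chlorophyll.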